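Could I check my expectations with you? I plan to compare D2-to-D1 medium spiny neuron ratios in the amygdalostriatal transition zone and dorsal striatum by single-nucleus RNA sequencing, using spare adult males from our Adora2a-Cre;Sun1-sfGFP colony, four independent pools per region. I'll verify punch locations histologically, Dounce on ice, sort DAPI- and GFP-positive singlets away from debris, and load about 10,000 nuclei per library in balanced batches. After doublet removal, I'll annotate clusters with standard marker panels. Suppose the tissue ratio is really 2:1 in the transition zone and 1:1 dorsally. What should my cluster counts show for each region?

I'll follow the nuclei through each step. Cold Douncing and DAPI staining should treat these similarly sized neurons alike, and marker panels separate them well. Erasing a 2:1 ratio would require a twofold bias in recovery or assignment, which seems unlikely.

The GFP gate, however, does more than remove debris. Sun1-sfGFP labels the nuclear envelope only after Cre recombination, and Adora2a-Cre targets D2, indirect-pathway neurons. D1 nuclei will be DAPI-positive but GFP-negative, so the sorter will discard nearly the whole denominator of your ratio. Accurate punches and balanced libraries cannot restore it.

I would expect almost exclusively D2 medium spiny neurons in both regions, with a few D1 or mixed-marker nuclei from sorting impurities, stray recombination or real coexpression. The ratios would be very large and unstable, and would not reflect 2:1 versus 1:1. You can still use these mice if you sort all DAPI-positive singlets regardless of GFP, optionally enriching with NeuN in another channel. Then I would expect D2 nuclei to make up about two-thirds of the D1 plus D2 total in the transition zone and half dorsally.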